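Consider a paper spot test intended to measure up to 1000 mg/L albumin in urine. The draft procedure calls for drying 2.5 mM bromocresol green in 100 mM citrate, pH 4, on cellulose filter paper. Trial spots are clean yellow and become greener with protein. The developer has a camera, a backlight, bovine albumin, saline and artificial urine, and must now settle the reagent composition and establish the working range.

An experienced eye goes straight to the pH, which is that of a solution assay. It keeps the blank yellow, but on paper it can give only a half or a third of the attainable slope. The cause is not established, though the wet spot may differ in pH from the stock. The citrate is also strong enough to bend this dye's response.

1. Make the starting reagent 2.5 mM bromocresol green in 10 mM citrate at pH 5. Prepare matching reagents at pH 4 and 6, then spot and dry all three.

2. Run triplicate saline standards, including blanks, on every formulation in one session, because slopes can differ twofold between runs. Photograph after 15 minutes and extract the red channel.

3. Fit each calibration and record its slope and linear range. Calculate the detection limit as 3.3 × (standard deviation of the intercept) / |slope|.

4. Choose the pH from those quantities, and never discard one merely for a green blank. Expect pH 6 to be steeper still, but possibly linear only in the middle of the range.

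5. At the chosen pH, compare several citrate strengths, such as 10, 25 and 50 mM. Expect to lose roughly a third of the slope by 50 mM. Repeat the pH comparison if the strength changes substantially.

6. Calibrate in saline and urine side by side. Urine carries its own buffer, which can overwhelm the dried citrate and produce falsely high readings. If the curves disagree, try more citrate or a lower pH, accepting that either may cost sensitivity.

7. Add known amounts of albumin to real samples and confirm that the test recovers them.

The starting values come from limited work with bovine albumin on backlit cellulose, so the expected gains are approximate. They should not be assumed for other supports or dye chemistries.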